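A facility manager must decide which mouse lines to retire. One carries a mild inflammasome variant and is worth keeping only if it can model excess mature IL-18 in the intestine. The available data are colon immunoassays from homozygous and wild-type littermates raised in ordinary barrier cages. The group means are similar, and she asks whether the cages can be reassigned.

The decision depends on what generates those means. Write wild-type IL-18 as B + M, where B is the small microbe-independent baseline and M is the large contribution induced by commensals. Mutants give B + M + D, where D is the mutation's effect in that housing. Variation in M can swamp D, and D may shrink if microbes already drive the same pathway. Matching littermates solves neither problem. Removing microbes leaves B, near zero, against B + D.

Before retiring the line, check serum IL-18 for an early signal and allow several months for germ-free embryo rederivation. Breed littermates, verify sterility, and assay whole ileum and colon from both genotypes alongside age- and sex-matched barrier groups. For each segment, estimate this interaction with its confidence interval:

I = (mutant − wild type, germ-free) − (mutant − wild type, barrier).

A positive I supports masking, while increased maturation also requires a stronger 18 kDa band on blots. The evidence for masking is narrow, so confirm that wild-type IL-18 actually falls. The present data cannot rule out this model.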